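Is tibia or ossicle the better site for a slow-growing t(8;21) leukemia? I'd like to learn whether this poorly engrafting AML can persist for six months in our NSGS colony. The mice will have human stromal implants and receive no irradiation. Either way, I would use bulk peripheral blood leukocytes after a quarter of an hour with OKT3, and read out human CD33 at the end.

Choose neither. Both sites share a problem in unirradiated NSGS mice: with roughly every second sample of this kind, the patient's T cells expand despite OKT3, and graft-versus-host disease can cut the run short. The same pretreatment holds when cells enter the bloodstream, and they still colonize the implants.

Not every lab sees the same pattern, so add CD3 to monthly bleeds and verify leukemia in your own ossicles at harvest. Keep OKT3 at 1 µg per million cells, leave it unwashed, and inject 0.4–1.0 million cells intravenously.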